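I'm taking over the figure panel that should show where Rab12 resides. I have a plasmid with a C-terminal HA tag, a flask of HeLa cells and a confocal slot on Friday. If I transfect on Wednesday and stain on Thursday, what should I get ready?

I need digitonin. Straight fixation gives a haze, even with the tag moved, while releasing the cytosol beforehand gives Golgi staining. Presumably the unbound protein masks a bound fraction.

I'll make up 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2. On Thursday, the live cells get two rinses, 5 minutes on ice with 40 µg/mL digitonin added, further rinses and finally fixative.

This doesn't come out alike in every lab, so I'll bring a Golgi costain and a directly fixed coverslip to Friday's session.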